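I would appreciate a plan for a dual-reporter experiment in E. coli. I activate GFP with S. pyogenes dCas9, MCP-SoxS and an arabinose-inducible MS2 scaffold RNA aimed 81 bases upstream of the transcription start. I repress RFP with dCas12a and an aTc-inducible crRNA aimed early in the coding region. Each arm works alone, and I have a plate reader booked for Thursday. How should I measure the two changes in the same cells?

A hurried review would send you off to rebuild the repressing guide, costing time and probably breaking it. That advice belongs to cells where both guides load onto dCas9. There, a plain sgRNA appears to outcompete the MS2 scaffold RNA and can largely suppress activation, even with no target. Putting the same MS2 scaffold on both is the remedy, because it still represses downstream of a promoter despite recruiting SoxS.

Your repressor is dCas12a. It recognises its own crRNA, which does not load onto dCas9, so that competition is absent. Keep both designs and run the ordinary experiment.

1. Grow at least three independent colonies overnight, along with a nonfluorescent strain for background measurements.
2. Dilute each culture into four conditions: no inducer, arabinose alone, aTc alone and both. Use the doses that already work, and keep the medium and solvent constant.
3. Include wells of medium alone, then record optical density, GFP and RFP throughout growth at fixed gain settings.
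4. Subtract the medium blanks, divide fluorescence by optical density and subtract the corresponding value for nonfluorescent cells. Compare cultures at a similar growth stage, allowing time for existing RFP to dilute.
5. Calculate fold activation as GFP with arabinose divided by GFP without it, at each aTc setting. Calculate fold repression as RFP without aTc divided by RFP with it, at each arabinose setting.
6. Repeat with a nontargeting crRNA as the usual specificity control. Inducing it should leave both reporters about the same. If they shift, examine growth and general expression burden.
7. Report the fold changes with their variation between colonies.

Even with shared dCas9, laboratories differ in whether they see interference. If you later move repression onto that protein, check for yourself by inducing a targetless sgRNA and watching GFP. For Thursday, your present strain is ready.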